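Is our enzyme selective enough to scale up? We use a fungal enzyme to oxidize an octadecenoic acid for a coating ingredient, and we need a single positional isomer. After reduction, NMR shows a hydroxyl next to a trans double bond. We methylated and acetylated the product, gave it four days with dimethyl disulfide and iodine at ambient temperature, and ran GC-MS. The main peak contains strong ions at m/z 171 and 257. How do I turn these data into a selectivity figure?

The usual approach treats the fragments as halves of a bis(methylthio) adduct and counts each positional isomer as a separate enzyme product. That could make you reject a perfectly selective enzyme. One allylic acetate mainly gives two mono(methylthio) alkenes, because acetate is lost and sulfur attaches at either end of the allylic unit. Their ratio does not measure selectivity.

First, check for mass 342, which is 12 below your acetylated ester. These thioethers should make up somewhat more than half of the mixture. Tris(methylthio) compounds, at 436, reach only about a quarter in four days. Those shares have been established for very few compounds, so check them with a pure standard under your conditions.

Second, subtract 86 from each thioether fragment to get the masses of the groups flanking the unit. Your ions give 85 for the alkyl side and 171 for the ester side, which fits carbons 10 to 12.

Third, step through the peak scan by scan, reporting it as a mixture if the isomers overlap. A small preceding peak with the same spectrum probably holds cis forms.

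Fourth, add 60 to each flanking mass to predict the tris fragments, 145 and 231. Several peaks may simply be stereoisomers.

Fifth, verify the thioethers in CDCl3. Proton signals should fall near 5.17 and 5.40 ppm, coupled at 15 Hz, and near 2.99 and 1.97 ppm.

Finally, obtain the figure you need from a separate portion. Hydrogenate it over Adams' catalyst before any hydrolysis, acetylate, methylate, and read the alpha-cleavage ions. Oxygen at carbon 10 means an 11-ene, whereas oxygen at carbon 12 means a 10-ene. Estimate selectivity from these saturated derivatives, preferably against standards.

Skipping acetylation would give mostly the ordinary bis adduct within a day, but subsequent acetonitrile/HCl hydrolysis would destroy it and bring back the ambiguous thioethers.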